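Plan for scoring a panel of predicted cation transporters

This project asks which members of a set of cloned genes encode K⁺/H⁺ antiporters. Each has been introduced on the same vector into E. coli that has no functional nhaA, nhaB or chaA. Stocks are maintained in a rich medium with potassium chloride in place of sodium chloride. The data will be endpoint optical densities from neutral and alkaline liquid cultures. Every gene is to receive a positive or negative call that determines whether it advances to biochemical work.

Alkaline growth of this host reflects the potassium in the medium as well as the gene on the plasmid. With the customary 87 mM KCl, negative controls grow at pH 8.0, so turbidity alone does not identify an antiporter. Increasing the pH to 8.5 removes that background but risks false negatives. Calls will therefore be made at pH 8.0 in medium with no KCl added.

1. The test medium will consist of tryptone at 10 g/L, yeast extract at 5 g/L and 100 mM HEPES, titrated with Tris base to a final pH of 8.0. These nutrients contain sufficient potassium for rescue. KCl, NaCl, KOH and NaOH are all excluded. A reference medium will be prepared likewise at pH 7.0.
2. Every run will carry a recognised K⁺/H⁺ antiporter as its positive control. The negative controls will be the empty vector and a Na⁺(Li⁺)-specific antiporter, the latter to detect rescue attributable to trace sodium.
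3. Strains will be precultured in reference medium to OD600 1.0 and transferred at 1% into both media.
4. OD600 will be recorded after 24 hours at 37 °C, since an overnight endpoint could miss cultures with a long lag.
5. Scoring will proceed only when all strains grow in reference medium and the test medium supports the positive control but neither negative control. This check is essential because experience with the conditions is narrow and trace cations vary by lot. If it fails, closely spaced values from pH 7.5 to 8.5 will be examined, and the least severe that distinguishes the controls will be used.
6. Genes that restore growth will be called provisionally positive and verified by acridine orange dequenching in everted vesicles with sodium-free KCl.
7. The remainder will be rerun beside the controls with 87 mM KCl before being called negative, because a low-affinity transporter may require more potassium.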